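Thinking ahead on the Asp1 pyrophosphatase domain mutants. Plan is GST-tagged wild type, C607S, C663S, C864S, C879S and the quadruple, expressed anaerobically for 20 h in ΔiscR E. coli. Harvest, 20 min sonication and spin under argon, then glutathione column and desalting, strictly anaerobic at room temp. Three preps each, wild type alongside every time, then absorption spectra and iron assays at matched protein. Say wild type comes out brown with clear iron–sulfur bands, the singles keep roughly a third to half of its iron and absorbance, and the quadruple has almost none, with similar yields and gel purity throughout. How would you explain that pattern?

Brown protein with iron–sulfur bands, and iron and absorbance falling together, points to differing amounts of bound cluster. Stray iron would not give those bands, and the nearly empty quadruple argues against GST or a contaminant as the source. Similar yields and purity make gross misfolding less likely, although GST can keep an imperfectly folded domain soluble.

The alternative I would weigh is that the mutants carry clusters in the cell and lose them during preparation. Running wild type alongside controls for a bad day or an oxygen leak, but it doesn't cancel everything, since a cluster missing one thiolate may tolerate sonication, glutathione and room temperature less well. Still, you exclude oxygen, the main destructive agent, from harvest onward, and wild type stays brown. For handling to explain the pattern, it would have to strip the mutants selectively and reproducibly, which would itself mean that these cysteines stabilise the cluster. It could shift the fractions in the singles, but is unlikely to conceal normal binding by the quadruple. Keeping the sample cool during sonication and rereading the spectra after an hour or two under argon would show whether continuing loss matters.

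I would explain the pattern as the domain binding an iron–sulfur cluster to which C607, C663, C864 and C879 all contribute, most simply as its ligands. With one replaced, the other three can still hold a cluster in some molecules, with serine oxygen, water, buffer thiol or a nearby cysteine filling the gap. With all four replaced, the site is effectively gone. Report the third to a half as cluster content after purification, reflecting both assembly and retention. Proving that each residue directly contacts iron, as opposed to supporting the local fold, would take structural evidence.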